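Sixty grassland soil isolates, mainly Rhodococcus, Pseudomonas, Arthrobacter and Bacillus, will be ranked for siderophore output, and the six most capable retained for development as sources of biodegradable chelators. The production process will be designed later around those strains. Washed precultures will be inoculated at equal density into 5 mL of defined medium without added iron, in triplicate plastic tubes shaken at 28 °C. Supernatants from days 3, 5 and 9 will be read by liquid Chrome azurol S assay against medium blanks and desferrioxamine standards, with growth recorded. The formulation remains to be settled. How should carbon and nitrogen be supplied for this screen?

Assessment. The formulation must first leave the assay interpretable. Citrate competes for iron in Chrome azurol S, while yeast extract and protein digests introduce iron and undefined ligands, but all are easily omitted. Acidification from sugar oxidation or ammonium uptake could distort both growth and color, although modest substrate loading in a MOPS-buffered, low-phosphate base should contain it. Differences in growth rate are already accommodated, since sampling through day 9 gives slower Rhodococcus isolates time to catch up with the pseudomonads.

What remains is that an identical medium does not offer these genera an equal opportunity. Pseudomonas generally favors organic acids, many Bacillus strains do better on sugars with glutamate, and Rhodococcus and Arthrobacter vary considerably among isolates. Carbon and nitrogen sources also change precursor supply and cellular iron demand, so a strain can grow well yet secrete little. Dividing output by biomass would not recover that hidden capacity. Such effects could readily exceed the gap between sixth and sixteenth place.

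A single recipe would be appropriate if the production medium were already fixed. Here the process will be built around the winners, so discarding a strong producer because it was fed unsuitably is the costly error, and later optimization of six survivors cannot undo it. Nor does mixing every substrate in one tube solve the problem, because catabolite repression lets the preferred source govern metabolism. A few contrasting media are needed before the cut. Three would require 540 tubes, a substantial but manageable load with plate-based readings.

All sixty isolates will accordingly be screened in three separate formulations, namely glucose with ammonium, succinate with ammonium, and glycerol with glutamate, matched for total carbon and nitrogen. Each isolate will be ranked by its highest replicate mean in desferrioxamine equivalents across media and days, read within the linear range against the corresponding blank. Some reshuffling between media is very likely, though its extent is unknown, and the six retained will be those with the best demonstrated output under any of the three.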